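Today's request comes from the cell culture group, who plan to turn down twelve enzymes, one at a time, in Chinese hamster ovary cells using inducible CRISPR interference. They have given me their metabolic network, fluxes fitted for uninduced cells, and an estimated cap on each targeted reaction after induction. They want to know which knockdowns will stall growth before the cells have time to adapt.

Most people would apply each cap and minimize the squared flux differences from the uninduced state. That was my first thought too. But suppose someone had entered a bypass with all its coefficients divided by ten. The same chemical change would show ten times the flux and cost a hundred times as much, and the solver might sacrifice growth to avoid it. Absolute differences would still leave a tenfold penalty.

Coefficient times flux stays fixed, so I should build the distance from that. After separating reversible reactions into two nonnegative directions, I'll compute each internal metabolite's production, tₘ = Σᵢ max(Sₘᵢ, 0)vᵢ, from coefficients S and fluxes v. ATP and the other cofactors stay in. My objective is the smallest Σₘ|tₘ − tₘ(uninduced)| compatible with Sv = 0, the usual bounds and the knockdown cap. At that distance, I'll minimize and maximize biomass flux and report the range.

To test my code, I'll multiply a few enzyme equations by ten and divide their bounds, caps and reference fluxes by ten. Growth must hold still. That only establishes consistency, so I'll also ask for growth curves on a few knockdowns.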